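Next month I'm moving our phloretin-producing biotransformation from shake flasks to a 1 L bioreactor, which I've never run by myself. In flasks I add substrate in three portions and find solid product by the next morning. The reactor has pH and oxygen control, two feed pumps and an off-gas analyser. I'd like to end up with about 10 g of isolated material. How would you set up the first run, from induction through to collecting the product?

I'd copy your flask conditions closely, using a glucose fed-batch and keeping the three substrate portions for this first run. I'm assuming E. coli, so keep your own temperature and pH if the host differs. Ten grams isolated means making about 12.5 g at 80% recovery, or 18 g/L in 700 mL. If your flask titer is well below that, plan to pool runs.

Rehearse with water and an experienced colleague, calibrating the pumps. Calibrate pH before autoclaving and oxygen afterwards. Start with 550 to 600 mL, pH 7, 1 vvm air and oxygen held at 30% by stirring. Use one pump for 500 g/L glucose and the other for base, unless pH control has its own. When oxygen spikes and off-gas CO2 drops, the initial glucose is gone, so start feeding about 3 g/L/h of glucose. Induce at an OD600 of 15 to 20 with your usual inducer and expression temperature.

After your normal expression period, add substrate at the flask concentrations, increasing later portions only if HPLC shows the previous one is mostly consumed. Keep any cosolvent at or below the flask level. Sample every two to three hours, diluting well-mixed broth tenfold in methanol before spinning, or you'll miss the solid product. If substrate accumulates or CO2 falls unexpectedly, hold the next dose. An early CO2 dip may pass by itself within hours, but a lasting drop with substrate building up means the cells are struggling. If each dose shocks the cells, feed it continuously next time.

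Let the product precipitate by itself, as it does in your flasks. Seeding can make a broth harder to filter, which matters if you later collect the solids that way. Phloretin may behave differently, so try a pinch of flask product only if unseeded runs give trouble, and compare filtration time and recovery.

Foam is the main overnight risk, so add antifoam and put a catch bottle before the exhaust filter and analyser. Run a flask of the same culture alongside, to distinguish culture problems from reactor problems.

When conversion levels off, adjust to pH 5 to 6, chill and centrifuge. Extract the pellet twice with ethanol, rinsing the vessel and probes with it too. Clarify, concentrate, and add water slowly while warm, then cool, filter and vacuum dry at 40 °C. Keep every liquor until you've assayed it.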